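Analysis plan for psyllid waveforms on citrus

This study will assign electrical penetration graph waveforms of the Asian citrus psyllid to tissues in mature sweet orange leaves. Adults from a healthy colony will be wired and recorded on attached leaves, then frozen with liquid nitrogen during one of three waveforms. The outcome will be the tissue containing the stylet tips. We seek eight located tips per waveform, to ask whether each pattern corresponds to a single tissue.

Only leaves that retain stylets can contribute an outcome. For tethered aphids on melon, retention is reportedly better when nitrogen is poured on the face opposite the insect than on the insect itself. Whether this carries over to psyllids or thick citrus leaves is unknown, so we will check it before the main collection.

We will alternate about ten opposite-face pours with about ten direct pours, holding nitrogen preparation, volume, pouring height and wire slack constant. Specimens will be handled as follows.

1. The leaf will be strapped, before recording, to a holder that also bears the tether.
2. For opposite-face pours, the holder will be turned to put the feeding psyllid below the leaf. For direct pours, the psyllid will face upward.
3. Nitrogen will be held under vacuum for several minutes until solid, then returned to liquid by releasing the vacuum.
4. It will be poured from above within about 15 seconds, and the leaf will be covered in powdered dry ice.
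5. All leaves will be processed, including those missing their insect, because aphid bodies are reported often to break off and leave the stylets behind.
6. Frozen leaves will be cut off and freeze-substituted in 95% ethanol for no less than two days at −78.5 °C and one day at −20 °C, then brought slowly to room temperature.
7. The feeding surface will be searched in 95% ethanol by stereomicroscope with transmitted light.

We will count leaves with embedded stylets and assess tissue preservation in each group. A comparison this small can reveal only a large difference.

The yield cited for aphids on melon, about one in two or three, suggests a provisional 48 to 72 freezes for 24 tips, plus dissection losses. Our own yield will replace that estimate. We will adopt direct pouring if it is clearly superior, and otherwise collect all remaining specimens by opposite-face pouring.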